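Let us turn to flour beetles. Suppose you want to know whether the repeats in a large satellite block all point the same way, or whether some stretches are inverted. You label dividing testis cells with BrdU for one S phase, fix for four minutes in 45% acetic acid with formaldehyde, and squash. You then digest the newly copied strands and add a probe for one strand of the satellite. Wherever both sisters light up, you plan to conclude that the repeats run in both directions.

The number that should catch your ear is 45%. That much acetic acid is fine when you intend to heat-denature the chromosomes anyway. Here, though, your whole argument assumes that DNA becomes single-stranded only where a BrdU-containing strand was removed. Four minutes in that fixative can be enough to give signal with no BrdU at all. The likely reason is that acid breaks the DNA, and exonuclease III starts from those breaks on either strand. A perfectly uniform array could then light up both sisters, and you would report an inversion that does not exist.

So keep the time at four to five minutes, but use 13% acetic acid with 4% formaldehyde. To 620 microliters of water, add 250 of 16% formaldehyde and 130 of glacial acetic acid.

Will that suit beetles? The recipe comes from hands-on work with fly rDNA, so you must check. Carry unlabeled beetles through every step, and expect dark slides. If they glow, keep lowering the acid until the signal disappears while the chromosomes stay readable. Only then should you interpret orientation.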